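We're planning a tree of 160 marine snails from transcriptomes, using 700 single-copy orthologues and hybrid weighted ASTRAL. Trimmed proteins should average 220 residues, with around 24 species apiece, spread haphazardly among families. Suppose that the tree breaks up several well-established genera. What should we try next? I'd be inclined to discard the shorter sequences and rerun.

You would be removing entries from a table that is already mostly blank. Methods differ in how well they tolerate blanks, so further cleaning can carry you away from the conditions in which your chosen one excels.

You start at 85% missing, and dropping nine sequences per gene would take you past 90%. The tree could get worse, leaving you to doubt sound genera. For snail transcriptomes this is only a possibility, as the thresholds come from limited evidence.

Try changing the summary method first. Hybrid weighted ASTRAL's lead over ASTRAL-III at 20–60% random absence can turn into a deficit at 80%, and why is an open question. Keep the original gene trees and give them to Asteroid, unweighted ASTER and ASTRAL-III. This choice assumes that recovery really is haphazard, because orthologues confined to clades would make support-weighted ASTRID worth trying, though it is untested in that pattern beyond about 46% missing.

If the program is responsible, the alternatives should restore some of the genera, with Asteroid usually the most accurate of the three. Should you still need to filter, recount the absences afterwards. Beyond 90%, ASTRAL-III can fall well behind even on data it previously handled well, so supply Asteroid's splits to its search.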